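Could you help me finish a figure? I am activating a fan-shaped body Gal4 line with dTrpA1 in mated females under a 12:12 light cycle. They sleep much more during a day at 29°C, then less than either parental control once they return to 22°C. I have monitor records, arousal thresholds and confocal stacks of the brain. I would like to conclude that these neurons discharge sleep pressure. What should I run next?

First find out whether the later sleep loss survives without ventral nerve cord expression. Your line may label cord neurons that cause the loss even though brain neurons induce the sleep. Your existing controls cannot distinguish these sources.

Run driver > dTrpA1 with and without tsh-Gal80, alongside both parental controls with and without Gal80. Keep mated females and 12:12 lighting. Record baseline at 22°C, 24 hours at 29°C and a full recovery day. Using GFP and identical imaging settings, confirm that Gal80 clears the cord but spares your target cells.

For each phase, subtract the controls' change from baseline from the experimental flies' change. Then test whether Gal80 alters that effect, rather than comparing significance labels.

If comparable induction remains and the loss disappears, the loss needs tsh-expressing cells and should not be called homeostatic. If both remain, homeostasis is possible but unproven. If both disappear, neither can be credited to your target alone. This separation is known from just one driver, so yours could go either way.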